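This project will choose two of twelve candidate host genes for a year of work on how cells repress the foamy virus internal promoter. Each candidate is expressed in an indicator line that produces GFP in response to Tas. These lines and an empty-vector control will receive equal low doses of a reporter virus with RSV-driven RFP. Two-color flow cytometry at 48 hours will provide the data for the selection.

Candidates will be ranked by how far they reduce p, the GFP-positive share of RFP-positive cells, relative to the control. RFP titer will be reported alongside it. Ranking on titer alone could discard good repressors, because RSV can keep marking genomes that make no Tas. Titer would be the main readout only with a Tas-linked marker.

We will provisionally assume p = 0.1 in controls, since most marked genomes may be silent or defective, and p = 0.01 under strong repression. These values have limited support, so a pilot will measure p and the red fraction f for each line.

Each acquisition will contain N = 400/(f × p) live single cells, giving about 400 double-positives and a relative standard error of sqrt((1 − p)/400), roughly 5%. At f = 0.02, this means 200,000 control cells and two million strongly repressed cells.

Shortlisted lines must still turn green with constitutively delivered Tas, and adding an integrase inhibitor at 24 hours must leave their results unchanged. Single-cycle resistance colony assays will check for reduced integration. Red-only cells will not be classed as latent without reactivation.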